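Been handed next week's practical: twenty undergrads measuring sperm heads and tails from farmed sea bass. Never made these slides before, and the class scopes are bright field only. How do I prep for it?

Make stained, air-dried smears from fixed milt in advance, and try a few on a class microscope this week. Sea bass heads are only about 2 µm across and the tails are very thin, so getting visible tails without distorting the heads is the main job.

1. Ask the farm now whether males are running, as they normally spawn in winter. Request about 0.5 mL each from three to five males, free of urine and seawater, kept chilled and delivered the same day. Out of season, ask a hatchery or research lab for fixed or frozen milt.
2. Fix it on arrival at about 1:100 in 4% formaldehyde in PBS, using gloves and a fume hood, and refrigerate. Milt is very concentrated, so try further dilutions of 1:5 and 1:20.
3. Spread 5 to 10 µL gently on a clean slide, ideally a coated one, and air dry. Dip in methanol for a minute and dry again.
4. Stain with Diff-Quik or Hemacolor, trying 5 seconds, 30 seconds, two minutes and five minutes in each dye. Rinse briefly in distilled water and dry. If the tails stay faint, try 0.5% crystal violet for about a minute.
5. Compare head widths with unstained fixed cells in a wet mount. Diff-Quik can swell Russian sturgeon sperm heads despite fixation, though sea bass may differ. If tails only show once heads have swollen, change stain. Spermac is worth trying, with the same check: 5 minutes in its fixative, 15 minutes drying at 37 °C, then 1 minute each in A, B and C, washing in tap water after each.
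6. Choose the combination that gives separate cells with unswollen heads and tails visible to the tip. Make about 30 slides and coverslip them with mountant a couple of days ahead.
7. Calibrate eyepiece graticules or cameras with a stage micrometer for each objective. Use 40× for tails and 100× oil for heads. Partly closing the condenser diaphragm helps tails stand out.

Have each pair measure ten intact cells and pool the results. Photographs traced with ImageJ's segmented line tool work much better than graticules for curved tails, and a head spans only about two graticule divisions even at 100×. Phone photos will do if students photograph the micrometer at the same zoom.

Save a set of good, calibrated images during your trial, so everyone has something to measure if the slides or scopes disappoint.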